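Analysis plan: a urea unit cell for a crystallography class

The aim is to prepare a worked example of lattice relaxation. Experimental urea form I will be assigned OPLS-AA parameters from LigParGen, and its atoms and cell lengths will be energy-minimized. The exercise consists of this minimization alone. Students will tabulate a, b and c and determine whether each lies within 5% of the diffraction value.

LigParGen's urea, which is effectively a separate model from tabulated OPLS-AA, causes trouble in molecular dynamics. Its concentrated solutions are too dense, and its ambient crystal can become amorphous at 300 K, if one case examined by eye is a fair guide. This exercise involves neither thermal motion nor water. Minimized lengths with these parameters can land within a few percent of experiment, which suits the stated tolerance.

We will build a periodic supercell from the experimental coordinates and relax the atomic positions and all three lengths until forces and stresses converge. Each final box length will be divided by the number of cells along that axis. Its percentage error will be calculated as 100 × (calculated − experimental) / experimental and compared with the 5% limit.

The handout will identify the parameters as LigParGen-generated and the lengths as minimized values. Because it makes no claim about stability at room temperature, crystal dynamics and solution runs are unnecessary. We will carry out the minimization with LigParGen as planned.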